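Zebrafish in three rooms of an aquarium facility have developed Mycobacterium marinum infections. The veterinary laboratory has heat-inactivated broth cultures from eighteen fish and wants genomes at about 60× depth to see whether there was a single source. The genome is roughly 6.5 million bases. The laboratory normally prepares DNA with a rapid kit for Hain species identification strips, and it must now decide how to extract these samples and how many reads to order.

Work backwards from the coverage. Each mapped read contributes its length, so mean depth cannot exceed reads × read length × mapped fraction ÷ genome size. Assuming 80% mapping, a million 150-base reads supply about 18×. Order around four million to allow for losses.

Those reads require a library, and Illumina DNA Prep builds one by tagmenting double-stranded DNA. It seems to follow that the strip kit, GenoLyse, is useless, since it lyses with alkali. But the requirement is only that enough suitable DNA be present at tagmentation, after neutralisation and purification. Tuberculosis cultures treated this way can meet it and sequence about as well as with CTAB. How the DNA survives or re-forms is unknown.

The candidate procedure must therefore include the purification:

1. Reduce foreign DNA by saline-washing and DNase-treating the killed cells.
2. Run GenoLyse with ten minutes at 95°C, then centrifuge at 21,000 × g for ten minutes.
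3. Precipitate 190 µL of supernatant using 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol, for an hour at −20°C.
4. Pellet for ten minutes at 4°C, wash with 70% ethanol, dry, and resuspend in 20 µL of water.
5. Apply one volume of AMPure XP beads and take the eluate into library preparation.

Success with one reagent implies nothing about another. Xpert sample buffer gives failed libraries despite generous measured yields, because a concentration reading does not ask whether an enzyme can use the DNA. Amplifying about 600 bp of a mycobacterial target does ask this, so use it as the screen. PCR does not test tagmentation itself, so let library concentration, fragment size, mapping and depth decide.

The evidence is sparse even for tuberculosis, and M. marinum is an extrapolation. Extract a few heavy and light cultures both this way and by CTAB, and revise the read order from their coverage.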